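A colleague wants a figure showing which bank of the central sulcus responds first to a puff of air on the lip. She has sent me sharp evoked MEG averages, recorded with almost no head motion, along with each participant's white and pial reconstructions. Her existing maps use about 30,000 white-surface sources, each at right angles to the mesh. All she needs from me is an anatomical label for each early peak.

Those labels depend on a few millimeters, and peaks can wander by a centimeter or so when the assumed current direction changes. I had better deal with direction first.

I could sharpen her normals using the original white mesh or patch averages, but that is a nudge of about 10° against a detection limit near 15°. I wouldn't expect the evidence to budge. Aiming each source at its corresponding pial vertex is a change of about 25°, and that is where a better fit is likely to come from.

So I'll thin both surfaces with one shared vertex list and triangulation, then compute (p − w)/‖p − w‖ for each pial and white pair. With sources still at w, I'll redo the lead fields and inversion. If free energy beats her model by over 3, I'll label the new peak. If it loses by over 3, hers stands. Where the models tie but disagree about the bank, I'll mark it unresolved.

This approach has had little testing, and a better fit doesn't prove a location, so she should see both sets of peaks.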